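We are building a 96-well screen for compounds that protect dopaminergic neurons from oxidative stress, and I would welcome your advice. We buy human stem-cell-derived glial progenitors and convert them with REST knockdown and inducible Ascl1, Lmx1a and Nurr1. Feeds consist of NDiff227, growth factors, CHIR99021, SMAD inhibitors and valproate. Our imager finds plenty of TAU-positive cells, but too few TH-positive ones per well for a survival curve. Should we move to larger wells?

Keep the plate format for now and fix the feed. Glial progenitors become neurons in that mixture, but few turn on TH. Bigger wells would leave this unchanged, whereas a different medium may raise TH numbers by an order of magnitude.

For the next run, supply 2 µg/mL doxycycline continuously from the day after transduction. Replace glial medium on day 3 with B27/Neurobasal, adding 0.5 mM dibutyryl-cAMP, 2 µM LM22A-4, 10 ng/mL NT-3 and 2 ng/mL GDNF. Leave out valproate, every SMAD inhibitor and, above all, CHIR99021. It benefits fibroblasts, but even an early pulse is counterproductive in your cells.

Support for this comes from a single laboratory, so check your supplier's line. Divide a plate between the two bases, each with the whole cocktail, the cocktail lacking CHIR99021, or no cocktail, and repeat with separate lots. Judge day 14 wells on TH number and TH/TAU ratio.

Before screening, confirm DDC and potassium-evoked dopamine release. Monitor Ki67 and GFAP too, and score survival by TH counts, because dividing glia would distort a whole-well viability signal.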